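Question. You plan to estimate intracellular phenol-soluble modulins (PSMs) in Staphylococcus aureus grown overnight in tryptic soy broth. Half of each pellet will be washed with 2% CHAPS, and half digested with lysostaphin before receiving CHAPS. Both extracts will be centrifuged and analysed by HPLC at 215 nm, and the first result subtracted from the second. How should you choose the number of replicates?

Model answer. The subtraction treats a supernatant as the whole sample. Whenever a separation sends some target into the waste, every replicate reads low. Marine surveys that collect microbes on filters undercount the smallest cells, which slip through, however often sampling is repeated.

Here the waste is cell debris, which may carry off PSMs adsorbed to released proteins or lipids. That explanation is untested, and the evidence covers one strain, but expect a cleared lysate to yield less PSM than an intact-cell wash. The "intracellular" amount would then be negative.

No number of replicates rescues this design. Drop the subtraction, and do not call the lysate a total. Replicate a surface measurement instead: vortex intact cells from 5 ml of culture in 300 µl of 6 M guanidine hydrochloride for 10 minutes, centrifuge, and report extractable surface PSM.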